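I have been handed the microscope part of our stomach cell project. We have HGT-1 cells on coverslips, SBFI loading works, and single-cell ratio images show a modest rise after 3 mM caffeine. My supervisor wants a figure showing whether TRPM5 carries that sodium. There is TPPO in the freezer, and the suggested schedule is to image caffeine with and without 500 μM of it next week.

I need to base this figure on knockdown. In these cells, that much TPPO raises the signal about as much as caffeine does, and a microscope will not change that. The combination could double the response even with TRPM5 carrying most of caffeine's effect. Nicotine would shift my baseline too.

I will silence TRPM5, verify by qPCR, and image vehicle and caffeine in silenced, mock and non-targeting cultures. Each response is R(caffeine)/R(vehicle) − 1, and inhibition is 1 − response(knockdown)/response(control). Lower TPPO doses might be usable, but I would first test them alone.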